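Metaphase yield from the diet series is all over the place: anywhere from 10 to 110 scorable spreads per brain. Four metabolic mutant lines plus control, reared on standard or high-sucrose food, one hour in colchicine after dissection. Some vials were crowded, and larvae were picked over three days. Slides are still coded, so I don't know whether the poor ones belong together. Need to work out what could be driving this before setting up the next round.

My best bet is larval age and condition. Crowding and high sucrose both slow development, so picking over three days probably mixed brains with very different numbers of dividing cells. Uneven squashing or arrest comes next, and some mutants may really divide less.

I can separate these on the coded slides by noting brain size, mitotic figures per field, the fraction scorable and any anaphases. Few mitoses suggest staging or biology, plenty of unscorable ones suggest hypotonic or squash technique, and anaphases with long chromosomes mean weak colchicine. Once scoring is finished, I'll decode and plot yield by vial, day, diet and genotype. If I need to know sooner, a colleague can do that without unblinding me.

Next round, I'll use four-hour egg collections and transfer 40 first instars per vial, with at least three vials per group. I'll pick wandering third instars by stage, staggering the setup so slow groups can be dissected alongside controls. Each batch gets fresh 10 µM colchicine for one hour and a timed ten minutes in hypotonic, with only a few brains handled at once.

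Some spread is normal, so I'll prepare spare brains and treat each as a replicate. If a group stays low under controlled conditions, I'll measure its mitotic index without colchicine and dissect more of it, keeping arrest time the same for everyone.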